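A structural biologist would naturally assume that peptide β-sheets give an X-ray scattering peak at 4.8 Å. Yet some sheet-rich fibrils lack it, possibly because they pack obliquely. Infrared spectroscopy still reveals their sheets.

Likewise, lung cancer cells can stain negative for the inner tail of the protein DLL3 although the tumor responds to a drug binding its outer part. Altered splicing possibly changes the tail. In both cases, losing one signature is mistaken for losing its owner.

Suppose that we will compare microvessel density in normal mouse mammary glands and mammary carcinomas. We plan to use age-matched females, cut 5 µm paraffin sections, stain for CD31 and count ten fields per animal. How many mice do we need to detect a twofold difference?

The calculation presumes that one signature finds its target equally well in two conditions. If the target changes form, one group reads low however often it is sampled.

| Target | Signature | Form at risk |
|---|---|---|
| β-sheet | 4.8 Å peak | Differently packed fibril |
| DLL3 | Tail staining | Possible splice variant |
| Vessel | CD31 | Normal capillary |

More mice could simply make a spurious tumor increase more convincing.

In human breast, most normal lobular capillaries can carry CD36 without detectable CD31, whereas carcinoma vessels largely show the reverse. Human reports are mixed, and for mice this is only a suspicion. Before fixing numbers, co-stain a few glands and tumors for both markers. Exclude adipocytes and macrophages, and validate CD36-only profiles by their red cells and laminin sheaths. If CD31 misses real vessels, base the sample size on counts of vessels bearing either marker.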